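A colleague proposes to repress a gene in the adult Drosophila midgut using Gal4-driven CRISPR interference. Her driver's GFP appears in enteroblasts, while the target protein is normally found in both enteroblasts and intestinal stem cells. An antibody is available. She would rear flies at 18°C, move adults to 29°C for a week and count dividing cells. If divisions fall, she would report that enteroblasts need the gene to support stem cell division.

**Review:** That conclusion requires that stem cells keep the protein, which GFP cannot establish. In the fly germarium, c587-Gal4 piwi RNAi reduces Piwi in GFP-negative cap cells, even with cool rearing and an adult shift. Comparable loss here could slow stem cells directly.

Stain repressed and driver-only guts for the protein before and after warming. Identify cells independently of Gal4, and compare each type with the same type in controls that stain well above background. Count a reduction at either time. If staining is already low before warming, examine flies carrying the repression constructs without Gal4, and replace leaky constructs. Otherwise, if stem cells are affected, first try Gal80ts, which inhibits Gal4 in the cool.

**She asks:** "Can I trust Gal80ts to fix it? What if it doesn't?"

**Reply:** It is unproven for this purpose, and it won't block unwanted Gal4 activity at 29°C. Restain at both times. If stem cells still lose protein, try a more selective driver and stain again. Meanwhile, report a requirement in enteroblasts, stem cells or both.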